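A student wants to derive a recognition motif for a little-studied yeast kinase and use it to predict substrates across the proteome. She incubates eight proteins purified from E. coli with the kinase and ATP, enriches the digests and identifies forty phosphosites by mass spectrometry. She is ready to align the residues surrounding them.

Question 1. What could distort her motif?

Answer: Bacterially made proteins can show phosphosites without added kinase, perhaps half the total. Reports are mixed, so she must check hers.

Question 2. Would one kinase-free run reveal them?

Answer: Not reliably, because they appear intermittently. Each protein needs at least three ATP-only controls and three kinase reactions, identically digested, enriched and measured.

Question 3. Which sites belong in the alignment?

Answer: She should keep only those whose peak areas, extracted from every run and normalised to a spiked standard, rise reproducibly above the controls.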